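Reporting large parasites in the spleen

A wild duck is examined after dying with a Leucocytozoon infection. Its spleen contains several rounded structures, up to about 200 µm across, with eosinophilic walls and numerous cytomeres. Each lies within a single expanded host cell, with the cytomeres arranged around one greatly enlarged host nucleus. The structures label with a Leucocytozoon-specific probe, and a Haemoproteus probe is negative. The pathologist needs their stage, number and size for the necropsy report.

Report these structures as megalomeronts, and count and measure them in the usual way. Each occupies one enlarged host cell and has a central body, the greatly enlarged host nucleus that establishes this stage.

Doubt arises when a large, walled structure shows no central body. Many ordinary meronts packed into a blood vessel can match a megalomeront in size, wall and cytomeres. Such a case calls for further levels, smooth muscle actin staining, and a search for a lining, luminal erythrocytes and branches. In this duck, the host cell and its nucleus are already visible in every structure, so the existing slides are sufficient.

First, photograph a representative structure on H&E, including its central body, cytomeres and wall. This lets another reader see the basis for the diagnosis.

Second, match the structures to their positions on the hybridized section. The probe supplies the genus, while the morphology supplies the stage.

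Third, count each infected, enlarged host cell as one megalomeront. Its cytomeres are subdivisions of one parasite and are not counted separately. Record the area examined, and avoid counting the same structure again on an adjacent section.

Fourth, measure each structure with a calibrated scale, stating whether the wall is included. Give these values as diameters in section, because a cut away from the center underestimates the full size.

Fifth, describe any rupture, hemorrhage, necrosis or inflammation in the surrounding spleen. List any small meronts separately so that the two stages have their own counts and size ranges.

Finally, enter the finding as "splenic Leucocytozoon megalomeronts with central bodies," followed by the count, dimensions and tissue response.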